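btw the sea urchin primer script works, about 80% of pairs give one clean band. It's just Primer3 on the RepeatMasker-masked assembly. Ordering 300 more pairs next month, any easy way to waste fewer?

The easiest gain is to check each pair against the whole unmasked assembly, since Primer3 alone won't notice paralogues or repeats that your library missed. Use isPcr or blastn with -task blastn-short, and drop pairs predicted to give a second product under about 3 kb. Have Primer3 return five candidates per target so the script can take the next one. Two hits with nearly identical flanks may just be uncollapsed haplotypes.

The other big cause in sea urchins is their very high polymorphism. If you have reads, map them back, call variants and replace those positions with N before design. If that leaves too little sequence, just keep variants out of the last five bases at each 3' end. Without reads, put primers within coding exons where you can.

Your existing failures will tell you which matters more. Extra bands suggest off-target priming, while blanks, especially in only some animals, suggest variation under a primer. A close doublet may simply be two alleles. Also, if the assembly is softmasked, set PRIMER_LOWERCASE_MASKING=1, because Primer3 otherwise ignores case.

Before ordering, run the new filters on the pairs you've already tested and keep those that mostly reject failures. Your 80% is already respectable, and reaching 90% would save 30 pairs, so it's worth about an afternoon.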